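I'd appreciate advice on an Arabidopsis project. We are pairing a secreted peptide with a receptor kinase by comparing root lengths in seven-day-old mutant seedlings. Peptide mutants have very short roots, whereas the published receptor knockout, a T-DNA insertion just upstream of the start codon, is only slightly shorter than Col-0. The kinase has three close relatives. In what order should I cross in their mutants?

Start with a better allele of the kinase itself. Your insertion leaves its coding sequence intact, so even weak expression could supply enough receptor for nearly normal growth. Delete the coding region and confirm protein loss in seedling roots, blotting Col-0 and the insertion line alongside. Then measure all three with the peptide mutant on the same plates. If deletion roots are as short as the peptide mutant's, and a wild-type transgene restores them, the difference is explained without relatives. If they remain longer, begin your crosses using the deletion.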